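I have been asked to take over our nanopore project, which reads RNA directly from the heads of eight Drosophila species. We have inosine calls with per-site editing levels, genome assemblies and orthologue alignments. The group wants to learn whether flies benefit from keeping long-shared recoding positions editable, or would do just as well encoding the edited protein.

Whatever the instrument, discarding edits that restore ancestral residues would mislead me. Both compensation and adaptation need G to be tolerable, so both predict restoration. I need the minimum number of sites that would prefer G if editability had no value, and then evidence of whether they became G.

1. Taking each path separately, I'll hide the tested descendant during editing calls and conservation filtering, since a substitution destroys the editing signal. Ancestral sites need editing in two other species, including one descended from that ancestor. I'll average their levels.

2. I'll tally nonsynonymous and synonymous sites above 10% editing as N and S, and those below 5% as Nw and Sw.

3. Assuming weak sites prefer A, and stronger unwanted editing is removed at least as efficiently, NA = S × Nw/Sw caps the A-preferring class. At least NG = N − NA prefer G.

4. From ancestral adenosines retained in two other species, I'll measure the path's nonsynonymous and synonymous A-to-G rates, RN and RS.

5. I'll set observed substitutions at strong recoding sites against the floor, NA × RN + NG × RS.

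6. I'll repeatedly draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below my observation.

7. To estimate the adaptive fraction, I'll remove a never-substituting share of N until the simulated median matches.

Even in coleoids, labs get opposing answers for unknown reasons, and the finding isn't established in flies. I'll therefore vary species, ancestral calling rule, tree and thresholds individually. Edited genes may evolve slowly, so I'll also recompute backgrounds within them, over 200 bases from recoding sites.

Few sites or short branches could leave me underpowered, and overlapping paths aren't independent. Any deficit concerns shared, strong sites as a group.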